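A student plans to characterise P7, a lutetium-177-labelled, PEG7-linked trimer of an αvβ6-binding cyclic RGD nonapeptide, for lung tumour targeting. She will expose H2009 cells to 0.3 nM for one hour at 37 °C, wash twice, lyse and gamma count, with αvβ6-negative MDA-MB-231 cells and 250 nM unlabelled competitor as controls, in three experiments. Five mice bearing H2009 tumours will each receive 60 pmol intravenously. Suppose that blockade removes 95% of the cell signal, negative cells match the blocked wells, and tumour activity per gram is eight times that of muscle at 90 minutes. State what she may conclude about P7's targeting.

Let's first see whether anything runs out in the wells. Assuming 1 mL, we have 0.3 pmol of P7. A few hundred thousand cells with roughly 100,000 receptors each offer about 0.05 pmol of sites, so ligand depletion should be modest. The competitor is in about 830-fold excess and removes 95% of the signal, and receptor-negative cells independently give the same background. At 37 °C, we are counting both surface-bound and internalised peptide.

Could the mouse dose saturate the tumour? Spreading 60 pmol through roughly 5 mL of extracellular fluid gives about 12 nM, which then falls through renal clearance. An illustrative uptake of 5% of the dose per gram is 3 pmol/g, against a rough capacity of tens of pmol/g. Saturation is therefore unlikely.

Could unbound peptide explain the contrast? Tumours have leakier vessels and perhaps two to four times the extracellular space of muscle, and some peptide will still be circulating at 90 minutes. Passive distribution could thus give a ratio of a few. Eight is above that rough expectation, so receptor binding probably contributes, although we cannot say how much.

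She may conclude that P7 associates specifically with H2009 cells, in a manner strongly supporting αvβ6 binding, and that it accumulates in their tumours with eightfold contrast over muscle at 90 minutes. That is consistent with αvβ6 targeting in vivo. To establish that the tumour uptake is receptor-mediated, she needs a blocked mouse group or αvβ6-negative tumours, ideally with blood counts alongside.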